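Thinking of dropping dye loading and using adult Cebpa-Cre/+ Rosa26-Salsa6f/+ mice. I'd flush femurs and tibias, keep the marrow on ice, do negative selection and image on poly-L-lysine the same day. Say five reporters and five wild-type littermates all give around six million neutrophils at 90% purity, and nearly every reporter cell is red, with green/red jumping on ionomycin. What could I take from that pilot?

My first question is whether these mice make neutrophils normally. C/EBPα drives granulocyte development, a Cre knock-in can cost one working copy, and the cells carry Cre and a calcium-binding sensor as they mature. One Cebpa copy is generally enough for steady-state granulopoiesis, though, and a defect large enough to undermine the preparation should reduce yield or purity. With all five reporters matching their littermates at about six million cells and 90%, I can set a major production defect aside.

Negative selection was developed on ordinary marrow and relies on unwanted cells displaying the usual lineage markers while neutrophils lack them. A cytosolic sensor gives me no reason to expect that to change, and the matching purity agrees. Cebpa-Cre also labels other myeloid cells, so red fluorescence alone does not identify a neutrophil. At 90% purity that is a minor issue, which Ly6G staining after imaging would settle if a rare responding subset became important.

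Then I ask what ionomycin shows. Red fluorescence reports recombination and expression, and the jump in green/red shows that the sensor responds to calcium after the time on ice, selection and plating. Ionomycin produces a very large rise and bypasses receptors, so it does not measure sensitivity to small signals or establish that every neutrophil function is normal. That limits the claim without weakening what the pilot does show.

I would conclude that the cross gives normal marrow neutrophil yield and purity, nearly complete labelling and a working ratiometric calcium readout, which is enough to go ahead without dye loading. I would include a physiological agonist such as fMLF in the first imaging series, and compare a function such as migration or oxidative burst with littermates only where my conclusions depend on it.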